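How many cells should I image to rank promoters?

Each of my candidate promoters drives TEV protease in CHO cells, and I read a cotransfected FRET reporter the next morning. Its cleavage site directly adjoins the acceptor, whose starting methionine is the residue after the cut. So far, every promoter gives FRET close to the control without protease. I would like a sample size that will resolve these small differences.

Fix the reporter before calculating sample size, because it is probably barely being cut. An adjoining folded domain can leave a TEV site largely intact overnight, and methionine after the cut, although acceptable in vitro, can nearly abolish the remaining cleavage. Restore glycine there and follow it with a charged spacer about ten residues long. The evidence covers few constructs, so titrate protease and confirm that corrected FRET efficiency, divided by its control value, can approach zero. Then compare promoters at one subsaturating dose, and use that variability to choose your sample size.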